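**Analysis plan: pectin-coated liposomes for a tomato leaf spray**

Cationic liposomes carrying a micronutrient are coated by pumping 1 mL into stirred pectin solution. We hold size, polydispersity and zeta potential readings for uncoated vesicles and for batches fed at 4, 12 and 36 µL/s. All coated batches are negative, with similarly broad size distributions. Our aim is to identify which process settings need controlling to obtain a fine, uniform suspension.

Such matching distributions can arise when every feed is slow enough for early vesicles, already negative, to bind positive latecomers. This mechanism is inferred and needs testing with pectin.

We will therefore compare replicate additions at 12 µL/s, at 250 µL/s and by instant injection, all into vigorously stirred excess pectin. Conditions will be ranked by size and polydispersity against uncoated vesicles. Rate will be declared unimportant only if the fastest also brings no improvement. If aggregation persists, we will test both less and more pectin, since either extreme may enlarge particles.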